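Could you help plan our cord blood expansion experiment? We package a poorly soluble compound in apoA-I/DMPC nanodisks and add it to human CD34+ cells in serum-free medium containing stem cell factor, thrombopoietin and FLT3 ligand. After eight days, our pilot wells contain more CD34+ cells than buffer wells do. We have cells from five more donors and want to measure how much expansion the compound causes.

A quick comparison with buffer would assign everything the particles do to your compound. In mouse Lin− Sca-1+ c-Kit+ (LSK) cultures, unloaded disks can boost both total and LSK numbers without detectably stabilizing β-catenin, despite HDL's suppression of progenitors in fat-fed animals. That evidence is thin, and human cells in your medium could respond in either direction, so measure it.

1. Split each donor's cells among buffer, unloaded disks and compound-loaded disks. Keep lipid composition, lipid and apoA-I doses equal between disk arms, and match feeding and residual detergent or solvent throughout.
2. Carry several unloaded-disk doses through all eight days. A quiet pathway assay would not show that they are inert.
3. Report total viable cells and absolute CD34+ cells, calculated as viable count times the viable CD34+ fraction.
4. For each donor, divide unloaded by buffer to get the particle's effect, and loaded by unloaded to get the compound's added effect. Pair the statistics by donor.

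You would still need transplantation to claim functional stem cell expansion.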